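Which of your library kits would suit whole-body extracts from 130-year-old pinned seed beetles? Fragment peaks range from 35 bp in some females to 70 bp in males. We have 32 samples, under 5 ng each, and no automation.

I don't sell kits, but I'd choose Claret Bioscience's SRSLY PicoPlus for all 32. Its single-stranded chemistry recovers short, nicked molecules that double-stranded methods lose, and it takes about three hours by hand.

Skip shearing and follow the short-fragment cleanup option, since standard bead ratios would lose much of your 35 bp material. Use unique dual indexes and a uracil-tolerant polymerase, and set cycle numbers by qPCR, expecting roughly 10 to 16. Work in batches of eight to 16 with a blank, mix the sexes across batches, and reserve half of each extract.

There are two good alternatives:

- The Santa Cruz Reaction is much cheaper per library and makes sense if more batches will follow, though you prepare the reagents yourself.
- The ssDNA2.0 protocol is excellent for the shortest fragments but more laborious, so I'd send irreplaceable failures to an ancient DNA lab that runs it.

Pilot two of the worst females and two males at a few million reads each, using paired 50 or 75 bp reads. Inserts below about 30 bp rarely map reliably, so budget extra sequencing for those females. Check for adapter dimers before pooling, because they sit close to your shortest libraries and may need gel selection.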